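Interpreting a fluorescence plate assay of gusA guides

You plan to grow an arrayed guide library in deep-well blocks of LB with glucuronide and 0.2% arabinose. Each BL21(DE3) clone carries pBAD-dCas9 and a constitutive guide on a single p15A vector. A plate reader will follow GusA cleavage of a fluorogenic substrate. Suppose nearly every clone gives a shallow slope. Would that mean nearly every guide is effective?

Regrow the clones without arabinose before calling any hits. In this strain and construct, 0.2% arabinose keeps GusA activity low despite the glucuronide, so poor guides and good guides both give shallow slopes. No-guide wells with matching arabinose will reveal the suppression, but dividing by them cannot recover the range needed for ranking. The activity is low in the cells themselves, whichever instrument reads it.

Start with one partial block holding a few guides and a no-guide strain. Inoculate selective LB plus 1 mM p-nitrophenyl glucuronide (pNPG) at 1:50 from overnight cultures, with and without 0.2% arabinose. Reserve some no-guide wells with neither additive for the baseline. After 3 hours at 37°C, wash and permeabilize the cells, add your substrate, and normalize the slopes to cell density.

In the wells without arabinose, expect pNPG to raise no-guide activity roughly 100-fold and the best guides to cancel nearly all of that rise, probably through leaky dCas9 expression. Once you see that separation, run every block without arabinose.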